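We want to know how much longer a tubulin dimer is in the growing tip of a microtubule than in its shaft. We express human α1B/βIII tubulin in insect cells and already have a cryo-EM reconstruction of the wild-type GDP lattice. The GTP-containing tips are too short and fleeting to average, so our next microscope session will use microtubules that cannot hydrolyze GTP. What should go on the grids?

Most people would choose pure αE254Q, the smallest change that disables hydrolysis. Consider, however, what the reconstruction measures:

measured rise = GDP rise + GTP expansion + mutation effect.

Every dimer carries the same substitution, so averaging cannot remove the last term, and repeated lattice contacts probably amplify it. In pure Q it appears to cancel about half the expansion. Pure αE254N has its own faults, including slow growth. Interrupting the repetition requires a mixture.

The mutation effect cannot be measured directly without a native cap structure, so calibrate on growth, which depends on the cap. Q is too fast and N too slow, so some intermediate fraction f matches wild type. Begin with 2 µM Q, 8 µM N and 1 mM GTP, then sample 5–30% Q and both pure mutants. Fitting v(f) = v₀ + A[1 − exp(−bf)] gives

f = −ln[1 − (vWT − v₀)/A]/b.

Speed now agrees by construction, so validate on nucleation, persistence length and protofilament number. Reconstruct undecorated, 13-protofilament microtubules without symmetry, expect roughly 2% expansion, and report it as a mimic's value.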